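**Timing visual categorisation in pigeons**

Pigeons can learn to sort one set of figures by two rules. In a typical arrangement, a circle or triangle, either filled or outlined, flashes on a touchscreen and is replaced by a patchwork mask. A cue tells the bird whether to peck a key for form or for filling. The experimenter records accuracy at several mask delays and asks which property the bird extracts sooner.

A shared mask does not make the rules comparable. If outlines vanish more readily, a bird is rewarded for pecking "outlined" whenever it sees nothing. This helps the filling rule alone, and calibrating average accuracy leaves the advantage intact.

Begin by training a present/absent response, with half the trials blank. Calculate d′ = z(hit rate) − z(false-alarm rate) for every bird, figure and delay. Thicken outlines or dim filled figures until detection agrees at delays between chance and ceiling. Confirm the match on fresh trials, then use each figure's settings under both rules.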